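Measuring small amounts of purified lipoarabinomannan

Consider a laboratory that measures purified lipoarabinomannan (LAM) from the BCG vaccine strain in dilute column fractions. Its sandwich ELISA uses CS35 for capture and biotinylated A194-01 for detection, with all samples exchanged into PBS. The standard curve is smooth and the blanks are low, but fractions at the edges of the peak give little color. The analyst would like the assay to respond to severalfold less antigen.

The most useful change is to deacylate the LAM with mild alkali. Native antigen seems preferable because its lipid anchor promotes aggregation and multivalent binding. However, both antibodies recognize arabinan termini, many of which carry succinate or other esters that probably obstruct binding. Base removes these esters and spares glycosidic bonds. It also removes the anchor's fatty acids, which impairs coating onto plastic but carries no net penalty with antibody capture.

Mix the LAM with an equal volume of 0.5 N NaOH and incubate at 37 °C, taking two hours as a starting point. Neutralize with equimolar acid and desalt. Prepare a native control with premixed acid and base, desalt it likewise, and match the two by recovered carbohydrate. Titrate both twofold from 12.5 ng/mL, carrying the treated series four steps further.

Expect saturation at roughly one-eighth to one-tenth of the native concentration. Express the gain as native EC50 divided by treated EC50, and determine detection limits separately from the blank mean plus three standard deviations. Once the gain is confirmed, treat fractions and standards alike. The benefit is unproven for other antibody pairs, urine or serum.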